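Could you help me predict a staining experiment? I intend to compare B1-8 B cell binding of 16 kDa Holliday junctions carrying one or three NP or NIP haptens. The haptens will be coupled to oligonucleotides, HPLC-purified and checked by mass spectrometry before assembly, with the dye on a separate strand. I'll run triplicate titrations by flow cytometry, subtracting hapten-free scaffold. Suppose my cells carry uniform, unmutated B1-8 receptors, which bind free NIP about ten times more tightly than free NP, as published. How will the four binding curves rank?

Let's take rough dissociation constants of 1 µM for NP and 0.1 µM for NIP. Could the charged scaffold upset that? It may weaken binding severalfold through crowding or repulsion, but both haptens share the scaffold and attachment chemistry, and physiological salt screens charge within about a nanometre. Reversing their order would need a tenfold penalty specific to NIP, which is unlikely.

Next we set affinity against avidity. Once one hapten binds, the others sit near neighbouring receptor sites at an effective concentration of perhaps tens of micromolar. That comfortably exceeds NP's dissociation constant, so three NPs should gain tens of times or more, probably beating NIP's tenfold advantage.

We also have dissociation to consider. Single haptens leave within roughly seconds or less, whereas washing takes minutes and trivalent constructs can rebind. Washing therefore widens the valency gap and could push both monovalent curves towards background.

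From strongest to weakest, we expect three NIP, three NP, one NIP, then one NP. The trivalent curves may lie close together if both bind tightly enough to deplete the ligand. We should rank by the concentration needed for binding rather than plateau brightness, and read unwashed samples to resolve the monovalent pair.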